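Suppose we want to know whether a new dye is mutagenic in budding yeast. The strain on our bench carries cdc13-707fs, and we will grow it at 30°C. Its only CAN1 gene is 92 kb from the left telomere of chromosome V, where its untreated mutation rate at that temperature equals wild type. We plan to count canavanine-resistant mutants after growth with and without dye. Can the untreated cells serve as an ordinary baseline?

Yes, they can. This allele causes trouble when a reporter lies within about 70 kb of that chromosome end, where exposed single-stranded DNA mutates faster even though the cells grow well. But look at where ours is. At 92 kb it is past the affected stretch, and its rate already agrees with wild type at the temperature we will use. So run the experiment as planned. Estimate rates from independent cultures with and without dye, and read a significant increase as an effect of the treatment.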